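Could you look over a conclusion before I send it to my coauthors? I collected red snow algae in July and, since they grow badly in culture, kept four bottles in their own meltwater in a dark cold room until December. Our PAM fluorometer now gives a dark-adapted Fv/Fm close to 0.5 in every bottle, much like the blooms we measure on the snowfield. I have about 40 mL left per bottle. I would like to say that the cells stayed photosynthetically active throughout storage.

Your only reading after months of storage is dark-adapted. Photosystem II can retain a field-like Fv/Fm without sustaining measurable electron transport under light.

Run a rapid light curve on each bottle, using about nine 20-second steps up to an irradiance that saturates fresh cells. At each irradiance E, calculate relative transport as 0.5 × E × (Fm′ − F)/Fm′, where F and Fm′ are fluorescence before and during the saturating pulse. Claim activity only if transport is measurable. Until then, write only that variable fluorescence persisted to December.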